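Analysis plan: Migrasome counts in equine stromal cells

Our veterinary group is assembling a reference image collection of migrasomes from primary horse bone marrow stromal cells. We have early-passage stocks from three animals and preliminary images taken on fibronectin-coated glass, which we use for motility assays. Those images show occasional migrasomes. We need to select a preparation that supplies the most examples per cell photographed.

Test poly-L-lysine alongside fibronectin, each at 5 µg/cm², before committing to a surface. Human marrow stromal cells can generate migrasomes through edge retraction without going anywhere, and poly-L-lysine tends to raise their yield, probably through better fibre anchorage. A motility coating could therefore be a poor choice here too. The human evidence is slim and may not transfer to horses, so our own counts will decide.

The coating concentration in µg/mL will be five times the wetted area in cm², divided by the volume in mL. Well-separated cells will be fixed with paraformaldehyde at 24 hours and labelled with fluorescent wheat germ agglutinin. We will verify a subset using a migrasome marker validated for horse cells.

Each animal will supply one independent experiment. We will count attached migrasomes around the full outline of over 50 cells per coating, including cells with none, and log free migrasomes separately. The primary outcome will be the median count per cell. We will switch coatings if poly-L-lysine leads in all three experiments.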